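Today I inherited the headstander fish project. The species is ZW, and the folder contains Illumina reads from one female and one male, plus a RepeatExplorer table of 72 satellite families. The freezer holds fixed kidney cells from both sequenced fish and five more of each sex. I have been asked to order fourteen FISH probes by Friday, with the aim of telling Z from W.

My instinct is to sort by normalized female/male abundance, but what would that measure? With A for autosomal copies, R = (A_female + Z + W)/(A_male + 2Z). If A = 100Z and W = 6Z, I get about 1.05 and overlook a sixfold difference. I would also miss equal blocks on opposite arms. And one fish's oversized autosomal cluster could top the list, even after filtering on absolute excess.

So I will pick at least seven families ignoring R. Relatives' sex-chromosome satellites come first, followed by families in a ribosomal DNA supercluster. Then I want convincing tandem repeats from both the top of the abundance table and around 0.1–0.25% of the genome.

Up to seven can have R ≥ 2, no male reads or R < 0.75, commonest first in each direction. I won't delete strongly female-biased families below 0.02%, since they might mark W alone, although support for that is narrow.

The slides must decide. I will compare arms, positions, site counts and intensities across the stored fish, including the sequenced two, whose karyotypes could explain odd ratios.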